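Suppression is seldom complete, and a sensitive system can turn the residue into a large effect. In neutrophil recordings, an anion current supposedly eliminated by preventing swelling and replacing chloride still inflates small outward currents. The pipette solution activates it by exchanging with the cell's contents, and replacement ions carry it.

Likewise, Pichia yeast that secrete a protein abundantly can give fully dark colony blots without inducer. Modest background production probably builds up on the membrane until the stain saturates.

**Worked case**

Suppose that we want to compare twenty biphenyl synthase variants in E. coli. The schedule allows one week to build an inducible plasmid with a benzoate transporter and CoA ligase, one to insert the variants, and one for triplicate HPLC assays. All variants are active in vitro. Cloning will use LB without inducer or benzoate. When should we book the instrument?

The timetable depends on an intermediate being inert. Yet its promoter leaks, as the yeast's probably does, and trace benzoate derivatives in LB stand in for substrate, as replacement ions do for chloride. Benzoyl-CoA probably accumulates at the expense of free CoA, so the first week's plasmid may never appear.

Reverse the order. An enzyme that consumes the thioester, even slowly, can make three genes easier to clone than two. Put each synthase into the vector first, then add the transporter and ligase from separate fragments. Book the comparison once the clones are sequenced and shown to retain uptake and thioester formation.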